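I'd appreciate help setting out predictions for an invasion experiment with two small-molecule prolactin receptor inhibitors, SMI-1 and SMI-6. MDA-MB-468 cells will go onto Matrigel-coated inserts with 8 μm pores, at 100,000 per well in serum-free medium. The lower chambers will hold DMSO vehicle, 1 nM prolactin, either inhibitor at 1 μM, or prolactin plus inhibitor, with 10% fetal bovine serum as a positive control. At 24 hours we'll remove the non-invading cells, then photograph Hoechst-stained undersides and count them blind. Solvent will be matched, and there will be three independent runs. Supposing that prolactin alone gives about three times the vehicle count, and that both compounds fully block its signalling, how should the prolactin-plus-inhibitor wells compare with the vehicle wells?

What I would actually be counting is nuclei beneath the membrane, which reflects survival and division as well as invasion. If the compounds did nothing to prolactin signalling but harmed the cells, counts could still fall. However, turning a threefold response into baseline would require losing about two thirds of the counted cells. That is a lot for 1 μM over 24 hours, and nothing here suggests it. Growth arrest alone would be too small, since these cells divide about once at most in that time, and probably less without serum. General toxicity or impaired motility would also show up in the inhibitor-only wells.

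Next I ask whether the vehicle count itself depends on prolactin. Breast cancer cells can make some of their own, so complete blockade might push invasion below baseline. For a clear drop, that secretion would have to drive a substantial share of basal invasion. A threefold response to just 1 nM suggests that the receptors are far from fully stimulated, and I would expect little accumulation in fresh serum-free medium. Again, the inhibitor-only wells would reveal it. Blocking this receptor should leave the cells' prolactin-independent movement through Matrigel intact.

I therefore predict that prolactin plus either SMI-1 or SMI-6 will give about the same count as vehicle. With vehicle set to 1, prolactin should be about 3, each inhibitor alone about 1, and each combination about 1, with serum well above baseline. Full blockade removes the prolactin-induced increase, a fall of roughly two thirds from prolactin alone.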